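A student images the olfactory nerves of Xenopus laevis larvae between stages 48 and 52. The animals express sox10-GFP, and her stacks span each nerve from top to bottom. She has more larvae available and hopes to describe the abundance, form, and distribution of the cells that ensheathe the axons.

**1. The usual approach is to count green cells as ensheathing glia. Why does that mislead here?**

Although Sox10 marks these glia in other vertebrates, this reporter picks out just a few round cells, chiefly at the nerve surface. Anti-GFP does not uncover a sheath. Nobody knows what the cells are, so she should simply call them sox10-GFP-positive.

**2. How should she find the wrapping cells?**

She should immunostain for vimentin. About three days after nasal dextran electroporation, she fixes for one hour and cuts 300 µm horizontal slices. These spend two nights at 4°C in antibody diluted 1:250 and receive a nuclear counterstain. She then reslices stacks at the front, middle, and back of the nerve, looking for processes around labeled axons.

**3. What should she expect, and how confidently?**

Each nerve should contain on the order of 300 fusiform, bipolar cells, both deep and superficial. They remain putative glia because vimentin may label fibroblasts. Evidence is limited and inconsistent across labs, so she should confirm both patterns in her own animals.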